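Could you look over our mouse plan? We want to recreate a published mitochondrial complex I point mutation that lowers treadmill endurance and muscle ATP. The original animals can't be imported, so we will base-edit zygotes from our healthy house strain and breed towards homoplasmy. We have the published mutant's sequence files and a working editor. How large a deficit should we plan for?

Most people would edit the house strain and expect the published deficit. However, a mutation's effect can depend on an otherwise harmless variant in another mitochondrial gene. In flies, CoI T300I is heat-lethal with CoIII leucine 109 but rescued by the common proline. Whether your allele behaves similarly is unknown, so check before predicting. Compare your females' whole mtDNA coding region with the original mutant's. Take eggs from the closest match, breed through daughters, and confirm the haplotype and homoplasmy. Then pilot endurance against donor controls sharing the same nuclear background.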